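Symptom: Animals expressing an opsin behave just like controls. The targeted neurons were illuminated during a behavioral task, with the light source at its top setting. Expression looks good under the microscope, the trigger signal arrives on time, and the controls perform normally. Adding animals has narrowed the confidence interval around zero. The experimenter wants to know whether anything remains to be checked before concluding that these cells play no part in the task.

All of the data come from the top setting. Behavioral effects do not necessarily grow with illumination. A silencing or activation phenotype can show up in dim light and disappear in bright light, and an activation effect can reverse. Opsin and membrane properties, circuit feedback and responses to the light itself are all possible reasons. More animals at the same setting cannot expose an effect at another, so the first two steps matter most.

1. Repeat the task at three or more widely separated doses. Start with 1, 5, 20 and 100 percent of maximum, and extend the range if an effect appears only at one end.
2. Include genetic controls at each dose, since their behavior can also change with brightness. Illuminate only the event under test.
3. Log irradiance at the animal, pulse frequency, duty cycle and duration, varying just one. Mean irradiance is peak irradiance multiplied by duty cycle. Dial percentages do not carry over to a chamber with a different diffuser.
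4. For each dose, compute the experimental mean minus the control mean, with a confidence interval, and correct for multiple comparisons. Test the genotype-by-dose interaction, because one significant dose beside a nonsignificant one does not show that they differ.
5. Examine locomotion. Choice scores are unreliable if stimulation impairs movement.
6. Confirm any effective dose in new animals, ideally recording the cells at doses that do and do not work. Repeat the series for each driver and opsin.

Report all doses. A reproducible effect limited to dim light supports a contribution under those conditions. Reserve "not required" for negligible effects throughout the series with verified inhibition. If you cannot rerun, state that no effect was detected at this dose and that a role remains possible.

Evidence for disappearing effects is narrow, and their frequency and mechanism are unknown. Bright light works well for some neurons, so keep it in the series.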